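How would I know that a filter was discarding what I wanted? I've been reading about sorting B cells with mutated antibody genes. Selecting on the marker GL7 recovers convincing cells but omits another mutated population, which probably loses the marker during maturation.

Metabolite analysis has a similar blind spot. A default intensity threshold can preserve a compound's strongest ion while erasing the faint relatives needed to infer its mass. In each case, the survivors look reassuring while one valid class goes missing.

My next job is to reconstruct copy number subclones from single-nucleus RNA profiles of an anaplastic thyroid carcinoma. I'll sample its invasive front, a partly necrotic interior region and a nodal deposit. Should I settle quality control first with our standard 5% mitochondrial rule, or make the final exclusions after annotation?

The first route also judges on one property, so any real group lacking it would leave no trace. Low mitochondrial content is my GL7 or intensity threshold, and nuclei from the dying interior are my likely omissions. I could miss a subclone and call the tumor too uniform.

I'll annotate first, because in this cancer mitochondria-rich profiles can arise from death in the patient and contain much of the malignant population. I'll cut only above roughly 50%, a rule of thumb, then subcluster those profiles and check lineages, with cleaved caspase-3 staining on neighboring sections. Supported malignant populations will enter the reconstruction, and unidentifiable, low-complexity clusters won't.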